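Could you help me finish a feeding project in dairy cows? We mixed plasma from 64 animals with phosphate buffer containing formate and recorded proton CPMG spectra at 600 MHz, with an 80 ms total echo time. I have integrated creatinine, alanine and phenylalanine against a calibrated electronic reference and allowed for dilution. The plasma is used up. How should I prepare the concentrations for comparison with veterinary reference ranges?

Your values probably read low, because CPMG suppresses protein-bound signal. Fast-exchange binding also widens each peak in step with its loss, so your spectra contain the correction.

Measure half-height widths in Hz for each metabolite and formate, in every sample and in protein-free standards matching buffer, temperature and apodization. Subtract the standard widths from the sample widths. Then subtract formate's difference, which reflects shimming, from each metabolite's difference to get B.

Report estimated totals as visible concentration × (1 + 0.567 × B), and check against methanol extracts of comparable cow plasma.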